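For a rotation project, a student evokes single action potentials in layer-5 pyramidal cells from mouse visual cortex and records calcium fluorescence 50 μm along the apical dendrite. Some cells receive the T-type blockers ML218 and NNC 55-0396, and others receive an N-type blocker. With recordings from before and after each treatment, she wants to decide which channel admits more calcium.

1. Most people would first compare 1 − drug/control. Why might that fail?

The T-type mixture shrinks this dendrite's spike, probably reducing other channels' influx too. N-type block widens it by removing BK potassium channel activation, so calcium rises.

2. What should she add?

She should image voltage at 50 μm under each treatment. Shrinkage leaves that share unresolved. She should also retest N-type block after blocking BK with 1 μM iberiotoxin, calculating 1 − both/iberiotoxin for the broadened spike.

3. Are these effects universal?

Laboratories disagree, so she must check each preparation.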